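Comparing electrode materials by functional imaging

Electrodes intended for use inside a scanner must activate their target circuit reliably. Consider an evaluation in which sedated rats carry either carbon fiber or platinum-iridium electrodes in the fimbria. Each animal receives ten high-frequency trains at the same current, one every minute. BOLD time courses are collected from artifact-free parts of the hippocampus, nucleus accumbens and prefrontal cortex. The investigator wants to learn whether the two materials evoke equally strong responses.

Before averaging by material, establish how each session began. In roughly half, the first train leaves the hippocampal signal elevated long after stimulation, probably because of afterdischarges. The next two responses look reduced, late hippocampal responses are larger than in other sessions, and prefrontal activation may be weaker. Neither baseline correction nor omitting the first train removes this difference.

If the states differ in amplitude by D, and the groups contain prolonged fractions p1 and p2, pooling shifts their difference by (p1 − p2) × D. One material can thus look better by luck. Estimate D from the reference electrode group.

1. Divide each hippocampal time course by its initial baseline. Avoid filters that erase sustained elevations.
2. With material concealed, plot first-response recovery times and set a cutoff between the two clusters. Classify repeat scans afresh. If all sessions look alike, leave them together.
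3. Carry the hippocampal label to every region, including the accumbens, which may show no prolongation.
4. Count the states for each material. An electrode that provokes afterdischarges more often is an important finding, and it can bias within-state comparisons. Small groups cannot rule this out, so present the all-animal comparison as well.
5. Calculate each response as 100 × (signal / baseline − 1), taking the preceding 12 seconds as baseline.
6. Average trains five to ten to obtain one value per animal and region. Examine the first train on its own. With other spacings, find where responses level off.
7. Compare materials within states by fitting amplitude ~ material × state. If only the prolonged class has enough animals, analyze it alone and limit the claim accordingly. Budget for about half the animals in each class.
8. Compare time to peak, which can change while amplitude does not.

Finally, verify that between-animal spread after the first train narrows on splitting, and repeat the analysis without ambiguous sessions. Support for this approach comes from small groups under medetomidine, so confirm afterdischarges by electrical recording where feasible.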